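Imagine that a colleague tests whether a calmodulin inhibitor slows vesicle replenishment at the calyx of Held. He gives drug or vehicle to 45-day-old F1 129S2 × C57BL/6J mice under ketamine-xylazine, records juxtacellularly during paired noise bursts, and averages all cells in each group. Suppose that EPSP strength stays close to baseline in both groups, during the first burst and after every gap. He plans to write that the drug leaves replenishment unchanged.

That conclusion would not follow. Recovery can only be timed after strength has fallen, and these hybrids, whose cells fire near 60 Hz in silence, show very little sound-evoked depression.

He should repeat the experiment in C57BL/6J mice aged 30–60 days, confirming hearing by auditory brainstem responses. He should measure every cell's spontaneous rate and budget for only about half to fall below 20 Hz, where depression is deepest.

A suitable stimulus is two 400 ms noise bursts at 80 dB SPL, separated by 40, 80, 160, 320, 640 or 1280 ms. Strength is the EPSP's maximum rate of rise divided by its pre-sound mean. Untreated quiet cells should fall to about 60% over the first burst's last 50 ms, and a single exponential should give recovery time constants averaging roughly 200–250 ms.

Averaging all cells would mix strongly and weakly depressing synapses and could dilute a drug effect. He should compare drug with vehicle separately below and above 20 Hz, and base his conclusion about recovery chiefly on the quiet cells.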